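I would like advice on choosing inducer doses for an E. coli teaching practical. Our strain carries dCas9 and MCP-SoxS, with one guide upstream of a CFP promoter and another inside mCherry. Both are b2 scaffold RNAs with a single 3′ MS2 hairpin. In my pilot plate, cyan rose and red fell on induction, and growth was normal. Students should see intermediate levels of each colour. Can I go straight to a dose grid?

Yes, run the grid. A redesign is warranted when a plain sgRNA shares dCas9 with an MS2 guide and takes the protein away from it. Your guides already have the same scaffold, so that imbalance does not apply.

Cross serial dilutions of the two inducers, including zero, in replicate wells. Subtract blanks, divide fluorescence by cell density, and choose moderate doses that give distinct levels. Experience differs among labs, and even matched guides can saturate dCas9, so verify at your chosen doses that inducing a nontargeting repressor leaves cyan steady.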